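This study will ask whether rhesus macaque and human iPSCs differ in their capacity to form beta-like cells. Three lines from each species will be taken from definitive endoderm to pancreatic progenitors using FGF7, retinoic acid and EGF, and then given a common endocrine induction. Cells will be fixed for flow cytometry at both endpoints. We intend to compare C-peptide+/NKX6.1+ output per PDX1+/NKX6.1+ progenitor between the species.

Because BMP is uninhibited, the denominator may conceal intestinal-like cells, making a patterning problem resemble a species difference. We will co-stain CDX2, gate against definitive endoderm, and report triple-positive cells divided by all PDX1+/NKX6.1+ cells for each line. Where that share is high, we will repeat the differentiation with and without 50 ng/mL Noggin throughout stages 2–4. Only increased C-peptide+/NKX6.1+ yield will count as rescue, since CDX2 can fall without benefit, as with brief early LDN193189. This approach rests on limited human evidence, so we will check the share against yield separately in macaque cells.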